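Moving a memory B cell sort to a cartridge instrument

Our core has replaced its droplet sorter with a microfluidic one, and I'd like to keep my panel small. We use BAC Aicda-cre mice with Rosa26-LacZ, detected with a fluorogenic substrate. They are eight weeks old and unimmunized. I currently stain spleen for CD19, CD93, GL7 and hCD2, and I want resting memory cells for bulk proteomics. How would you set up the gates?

The customary gate is mature, GL7⁻, LacZ⁺ and hCD2⁻, but on any sorter it can yield mainly naive cells. A little Aicda expression during development is enough to activate LacZ for life without visible hCD2. Removing CD93⁺ events discards the cells still developing and keeps all those that have already matured. You will need more colors.

Begin on an analyzer, adding IgM and CD23 to identify CD93⁺ T2 cells. Mouse by mouse, divide the percentage of T2 cells that are LacZ⁺ by the corresponding percentage for mature cells outside germinal centers. The answer is a rough developmental share, if labeling holds steady and both kinds of cell survive equally. Similar percentages mean LacZ is hardly enriching memory. A Cre-negative mouse shows substrate background but cannot show this.

On the sorter, take live singlets that are CD19⁺B220⁺CD138⁻ and negative for a dump containing CD3, which removes labeled T cells. Proceed through CD93⁻CD43⁻, CD38⁺GL7⁻ and LacZ⁺hCD2⁻ to reach your parent population.

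Now make the decisive cut by keeping only IgM⁻IgD⁻ cells, with IgG or IgA confirmation if channels allow. Should you also want IgM memory, run a separate sort that excludes marginal zone cells and requires CD73, CD80 or PD-L2. State in your methods that it misses marker-negative memory.

Yield will drop sharply, so add mice and leave the gates tight. You could instead immunize, allow four weeks or more, and include an antigen probe.

Before committing samples, compare JH4 intron mutations in your product, unlabeled naive cells and germinal center cells. Count how many sequences are mutated, as an average can rest on a handful, and read the result only as enrichment.

Experience with this background differs among labs. Run the pilot yourself, and again for each new age, driver or reporter.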